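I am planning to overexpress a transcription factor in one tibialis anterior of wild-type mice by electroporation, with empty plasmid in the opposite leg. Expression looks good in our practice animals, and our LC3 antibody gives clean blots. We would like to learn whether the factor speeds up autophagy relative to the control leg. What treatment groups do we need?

Untreated legs cannot distinguish faster LC3-II production from slower disposal. Assign mice to vehicle or colchicine, 0.4 mg/kg intraperitoneally at 0 and 24 hours, and harvest at 48. Compare the colchicine-minus-vehicle increase between plasmids, accounting for paired legs.

Feeding normally usually works, though experience varies among laboratories, so first confirm that LC3-II climbs in fed control muscle. If it stays flat, or you want induced flux, add approved, closely monitored groups fasted as briefly as possible during dosing. These cannot settle basal flux. Avoid escalating colchicine, as 0.6 mg/kg can be fatal.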